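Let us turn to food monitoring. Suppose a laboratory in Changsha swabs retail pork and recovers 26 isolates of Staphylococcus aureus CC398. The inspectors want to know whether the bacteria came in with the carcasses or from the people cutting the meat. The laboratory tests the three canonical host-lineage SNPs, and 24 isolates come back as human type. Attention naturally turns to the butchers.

That result only excludes the classic European and North American livestock clade. China has a separate animal-adapted lineage, including pig MRSA, that also types as human. So sequence the isolates and build a recombination-masked core-genome tree with international references and Chinese human and animal genomes, including methicillin-susceptible ones. Call an isolate regional livestock if it clusters firmly with that Chinese animal lineage and lacks a complete immune evasion cluster (scn, chp, sak). Look for tet(L), rather than tet(M), as support. Even then, you have established ancestry, and the contamination route still needs tracing.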